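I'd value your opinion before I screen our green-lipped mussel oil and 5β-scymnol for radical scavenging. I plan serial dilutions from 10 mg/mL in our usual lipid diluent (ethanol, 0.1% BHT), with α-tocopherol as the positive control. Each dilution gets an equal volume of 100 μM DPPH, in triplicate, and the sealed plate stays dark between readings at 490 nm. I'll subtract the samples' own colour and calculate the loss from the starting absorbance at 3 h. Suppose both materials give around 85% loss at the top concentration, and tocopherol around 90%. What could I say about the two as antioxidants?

You couldn't say anything about either yet, because the BHT in your diluent is itself a radical scavenger. Let's see, 0.1% is about 4.5 mM, so each well holds roughly 2.3 mM BHT against 50 µM DPPH, a 45-fold excess. BHT reacts slowly, but three hours at that level should bleach essentially all the DPPH. I'd expect around 85–90% loss at every dilution, and with diluent alone, so even the tocopherol result tells you nothing. Subtracting sample colour won't help, and subtracting a diluent blank would leave no range to measure in. Make fresh stocks and dilutions in BHT-free ethanol, include an ethanol-plus-DPPH control, and compare the concentration curves.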